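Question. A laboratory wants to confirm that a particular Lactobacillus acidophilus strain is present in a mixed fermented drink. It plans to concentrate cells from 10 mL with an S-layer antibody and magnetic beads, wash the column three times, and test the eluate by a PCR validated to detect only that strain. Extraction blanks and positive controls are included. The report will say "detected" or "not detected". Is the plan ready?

Model answer. Capture cannot distinguish a target from material adjoining it, and such material tends to be counted in. By a different route, a membrane tension probe reads high at a cell's edge, probably because the image includes nearby membrane curving off the glass. Here other species may stick to the lactobacilli and enter the eluate.

To mislead, however, they must contribute to the reported quantity, as they would to a total cell count. This PCR responds only to the named strain, and no claim of purity is made. Attached species cannot supply its signal, so the plan can run as written.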